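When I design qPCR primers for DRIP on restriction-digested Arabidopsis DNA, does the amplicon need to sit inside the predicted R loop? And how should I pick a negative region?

No, the amplicon only needs to be on the same restriction fragment as the R loop, because S9.6 pulls down the whole fragment. This also means that signal cannot be localised within that fragment.

1. Digest the region in silico with your exact enzyme cocktail. Check whether the target fragment includes a neighbouring gene, which is common in the compact Arabidopsis genome. If it does, add an enzyme, or use sonication for finer resolution.
2. Design a 70 to 150 bp amplicon in or near the predicted R loop, with no cut site inside it and primers melting near 60 °C. Confirm a single product and 90 to 110% efficiency on digested input.
3. Choose two or three negative fragments of similar size to your targets, from silent genes or intergenic regions. Each should lack signal along its whole length in RNA-seq from your tissue and published ssDRIP-seq data.
4. Avoid transposons and pericentromeric repeats, which can carry R loops in Arabidopsis despite being silenced, and anything matching chloroplast or mitochondrial DNA.
5. Run a pilot with and without RNase H pretreatment. Keep negatives with low recovery in both, ideally at least tenfold below your positive locus.

If every negative comes up high, check digestion with primers spanning a cut site, since partial digests leave negatives attached to nearby R loops.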